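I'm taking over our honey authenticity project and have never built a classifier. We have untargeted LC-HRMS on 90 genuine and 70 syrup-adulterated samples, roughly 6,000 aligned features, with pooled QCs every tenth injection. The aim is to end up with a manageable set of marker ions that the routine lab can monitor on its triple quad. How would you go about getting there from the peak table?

I'd use stability selection with an elastic net logistic regression to shortlist about 20 compounds, then let performance on the triple quad decide the final five to ten.

1. Check the design first. If adulteration tracks batch, run order or floral origin, the model will learn that instead. Complete confounding needs reinjection or more samples.

2. Clean the table. Correct drift with QC-based LOESS, then drop features with QC RSD above 30% or signal under three times the blank. Keep features found in a reasonable share of either class, say 20%, since a marker may belong to just one syrup.

3. Collapse isotopes, adducts and in-source fragments into one ion per compound, using retention time and correlation. Fill non-detects with a low value and log transform.

4. Set aside a quarter of the samples, balanced by class and honey type. Keep samples from one producer, or blends made from the same honey, together in every split.

5. Fit the model on the rest, using glmnet with alpha 0.5. Repeat on 200 half-size subsamples and shortlist compounds selected in at least 60 to 70%. Compare panel sizes by five-fold cross-validation, repeating scaling and selection inside each fold to avoid inflated accuracy.

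6. Inspect the raw peaks and acquire MS/MS. Favour intense, well-resolved ions that rise with adulteration and give two good transitions. Markers that fall may only reflect dilution, which natural variation easily hides.

7. Freeze the panel and test it once on the held-out samples, reporting sensitivity and specificity with confidence intervals.

8. Build the MRM method with internal standards, check matrix effects, and set cutoffs on that instrument. Validate on new honeys and blends at 5, 10 and 20% syrup.

If different syrups have distinct signatures, a random forest or a separate threshold per marker may work better. Run the pure syrups too, because an ion abundant in syrup and absent across diverse genuine honeys is your most defensible marker.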